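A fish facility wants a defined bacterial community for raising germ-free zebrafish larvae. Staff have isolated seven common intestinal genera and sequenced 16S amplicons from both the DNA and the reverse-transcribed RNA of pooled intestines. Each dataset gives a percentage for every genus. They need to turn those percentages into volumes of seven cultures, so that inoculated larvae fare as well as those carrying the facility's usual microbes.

Let taxon i have Nᵢ cells, each holding gᵢ 16S genes and rᵢ 16S rRNA molecules. Ignoring extraction and amplification bias, its read fractions are:

Dᵢ = Nᵢgᵢ / ΣNⱼgⱼ for DNA, and Rᵢ = Nᵢrᵢ / ΣNⱼrⱼ for RNA.

Mixing cells according to R therefore multiplies the true ratio of two taxa by rᵢ/rⱼ. Algebraically, a taxon with half the cells and four times everyone else's rRNA per cell receives four fifths of the inoculum. A minority taxon can likewise take first place. Such imbalances can turn supportive strains harmful.

Using D introduces gᵢ/gⱼ instead. Gene copy number generally varies less than ribosome content, making DNA the better default, although it includes dead cells.

Rescaling over the selected members gives the share sᵢ = mean Dᵢ / Σ mean Dⱼ. Add members if the largest share greatly exceeds its surveyed range. At equal viable densities, total volume V requires sᵢV of each suspension.

The supporting evidence comes from insects and findings are mixed, so verify survival and growth against natural-community and germ-free fish in replicate flasks.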